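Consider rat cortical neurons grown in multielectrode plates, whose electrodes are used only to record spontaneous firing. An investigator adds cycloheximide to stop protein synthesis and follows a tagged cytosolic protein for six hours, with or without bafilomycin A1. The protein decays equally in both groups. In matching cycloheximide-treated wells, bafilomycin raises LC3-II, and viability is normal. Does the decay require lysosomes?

Data of this kind arise when synthesis stops and the existing pool of a protein is left to be degraded. Blocking the responsible pathway should slow its disappearance, provided that the block holds during the measurement.

That proviso needs special attention when electrodes deliver current. Electrical stimulation can remove much of the LC3-II accumulated under bafilomycin, although evidence for this is still narrow. Stimulated cultures therefore need their own marker check, collected as the pulses end. Here the electrodes only record. No stimulus separates the experimental wells from those used to confirm drug activity, so the ordinary control is sufficient.

The analysis proceeds as usual. Normalize the protein to a loading control, express each time point as a fraction of its starting amount, and compare decay rates across independent cultures. For first-order decay, the half-life is 0.693 divided by the rate constant. Matching rates with reasonably tight uncertainty indicate that lysosomal degradation contributes little over these six hours. Proteasome inhibition is a sensible next experiment.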